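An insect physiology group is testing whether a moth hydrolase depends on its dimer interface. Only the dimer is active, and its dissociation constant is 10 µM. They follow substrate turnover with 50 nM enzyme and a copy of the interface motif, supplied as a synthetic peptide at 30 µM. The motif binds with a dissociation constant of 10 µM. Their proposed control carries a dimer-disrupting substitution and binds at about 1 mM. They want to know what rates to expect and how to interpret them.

A point-mutant motif can be a misleading control when it is fused to its target. The tether may hold it at millimolar effective concentration, where weak binding still fills the site, and a scramble is then safer. This peptide is free in solution, so its ordinary concentration governs binding.

1. Let L be the free peptide concentration and K its dissociation constant. Peptide greatly exceeds enzyme, so binding barely depletes it and L is about 30 µM.

2. Mass action makes the ratio of peptide-bound to available monomers L/K. The available fraction is f = 1/(1 + L/K).

3. The enzyme concentration is far below the dimer dissociation constant, so nearly all of it is monomeric. The small active dimer population varies with the square of the available monomer concentration. The rate relative to untreated enzyme is therefore approximately f², provided that substrate does not appreciably shift assembly.

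4. For the native peptide, L/K is 3 and f is one quarter. The predicted rate is about one sixteenth of the untreated rate.

5. For the mutant, L/K is 0.03 and f is about 0.97. The predicted rate is roughly 95% of the untreated rate. The substitution thus separates strong inhibition from almost none, which makes it a suitable control.

6. Prepare reactions containing vehicle, native peptide or mutant peptide. Match the enzyme, substrate, solvent and buffer, use 30 µM of each peptide, and allow binding to equilibrate. Measure replicate initial rates and divide by the vehicle rate.

7. Read strong inhibition by the native peptide, together with nearly normal activity with the mutant, as evidence that inhibition depends on the interface contact.

The group can go ahead with its point-mutant control as planned.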